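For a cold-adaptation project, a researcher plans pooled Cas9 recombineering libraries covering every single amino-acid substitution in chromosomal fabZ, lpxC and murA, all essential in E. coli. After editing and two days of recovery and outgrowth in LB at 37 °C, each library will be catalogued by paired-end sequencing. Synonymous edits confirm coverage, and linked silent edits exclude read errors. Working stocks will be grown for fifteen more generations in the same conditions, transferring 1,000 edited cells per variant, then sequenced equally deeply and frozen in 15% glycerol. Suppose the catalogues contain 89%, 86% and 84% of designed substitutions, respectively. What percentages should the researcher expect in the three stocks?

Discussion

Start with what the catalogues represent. They list the edits whose DNA was detectable after two days, which need not be the edits that support growth. Has selection finished by then? Cultures can saturate after few doublings, edited cells start with a supply of normal enzyme, and cells that stop dividing can still be sequenced. Neither the synonymous controls nor the linked silent edits test for this.

Transferring 1,000 cells per variant makes chance loss small, and freezing follows sequencing. Selection, though, continues even in unchanged medium. Over fifteen generations a variant growing at half speed falls about 180-fold, and an arrested one about 33,000-fold.

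What no calculation here supplies is the share of catalogued variants in that position. Measurements on passaged libraries indicate that it is appreciable and varies by gene, although the evidence covers few enzymes.

The researcher should expect lower figures for all three stocks, plausibly by several points or more. With only five points separating the catalogues, unequal losses could reorder fabZ, lpxC and murA. I would plot the missing fraction at five, ten and fifteen generations, and call tolerance only where all three curves have flattened.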